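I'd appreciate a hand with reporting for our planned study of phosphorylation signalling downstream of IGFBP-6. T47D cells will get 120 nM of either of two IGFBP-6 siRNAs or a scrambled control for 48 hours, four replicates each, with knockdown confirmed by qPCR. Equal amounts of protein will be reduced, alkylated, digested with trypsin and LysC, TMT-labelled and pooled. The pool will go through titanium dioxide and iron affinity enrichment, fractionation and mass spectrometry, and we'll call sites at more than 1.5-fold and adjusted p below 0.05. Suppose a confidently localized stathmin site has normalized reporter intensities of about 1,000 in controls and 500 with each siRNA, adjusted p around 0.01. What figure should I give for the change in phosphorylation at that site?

The reporter intensity measures how much of this phosphopeptide each sample contributed. That depends on both the amount of stathmin and the fraction phosphorylated at the site. Equal protein loading and channel normalisation correct overall input, but do not correct for changes in an individual protein.

If phosphorylation per molecule were unchanged and stathmin abundance halved, the intensities would still be 1,000 and 500, with the same p value. This is a realistic alternative. Stathmin expression tracks proliferation, and 48 hours of knockdown allows substantial changes in cell cycle distribution and protein levels. Agreement between the siRNAs does not distinguish the explanations, and even a 25% fall in stathmin would bring the corrected change down to the 1.5-fold threshold. The plan measures only enriched material, so it omits the unmodified peptides needed to decide.

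Co-isolated peptides can also compress TMT ratios, but this would generally understate the decrease and would not explain it away.

The supportable figure is a twofold decrease in phosphopeptide abundance (log2 ratio of −1, adjusted p about 0.01), labelled as uncorrected for protein abundance. No figure for the change in fractional phosphorylation follows from these data. To obtain one, reserve some labelled pool before enrichment, quantify stathmin from its other peptides, and divide the site ratio by the protein ratio before retesting. Unchanged stathmin would mean a 50% reduction in phosphorylation, whereas halved stathmin would mean none.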